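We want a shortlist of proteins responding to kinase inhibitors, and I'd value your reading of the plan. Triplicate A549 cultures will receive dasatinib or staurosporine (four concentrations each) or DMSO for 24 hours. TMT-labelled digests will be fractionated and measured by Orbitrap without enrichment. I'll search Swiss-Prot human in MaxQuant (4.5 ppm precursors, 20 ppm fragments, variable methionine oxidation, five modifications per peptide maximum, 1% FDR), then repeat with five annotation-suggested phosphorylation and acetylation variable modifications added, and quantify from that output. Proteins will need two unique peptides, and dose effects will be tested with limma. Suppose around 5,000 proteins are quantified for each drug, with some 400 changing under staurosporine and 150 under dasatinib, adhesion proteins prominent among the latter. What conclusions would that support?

You would have a usable shortlist of proteins whose abundance responds to each drug, with a broader response to staurosporine (about 8% of those quantified) than to dasatinib (about 3%) at these doses.

The five extra variable modifications enlarge the search space, which could cost some identifications. However, your mass tolerances are tight, the decoys face the same expanded search, and proteins need two unique peptides. Modified peptides will be a small minority without enrichment, and the same identifications apply across the TMT channels, so the second search is very unlikely to create dose trends in hundreds of proteins. Quantifying from it is reasonable.

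The pattern also makes biological sense. Staurosporine inhibits many kinases, and at 24 hours its list will include downstream stress and apoptosis responses. Dasatinib inhibits Src-family kinases, which regulate focal adhesions, so changes in adhesion proteins fit its action. Rank the candidates by adjusted p-value, effect size and consistency across doses, and take the dasatinib adhesion group forward as drug-responsive proteins.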